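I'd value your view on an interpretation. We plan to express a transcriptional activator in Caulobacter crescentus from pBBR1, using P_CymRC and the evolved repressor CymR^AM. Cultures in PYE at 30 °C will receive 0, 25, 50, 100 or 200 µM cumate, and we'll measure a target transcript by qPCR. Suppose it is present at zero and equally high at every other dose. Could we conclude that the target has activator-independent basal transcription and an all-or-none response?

Both claims would credit the target with a curve that might belong to your expression system. You are setting the input with a sensitized controller, and those can run partly on at rest and reach their ceiling early. Anything downstream then inherits that shape.

On pBBR1 in E. coli and Burkholderia, CymR^AM does have a raised baseline and a narrowed dose range, owing to its S110G and A171V substitutions. For Caulobacter that is only a suspicion. If it applies, your zero could contain plasmid-derived activator, and your four doses could all supply much the same amount. An ordinary graded target would then look like a switch with its own basal activity.

Blot for the activator across the series, adding doses of a few micromolar. A suitable circuit should give clearly different protein levels. Alongside it, test the same cassette with Ser110 and Ala171 both restored, retaining P_CymRC and the codon-optimized gene. That is the tightest version in the other two hosts, and it should lower the baseline and spread out the response if the ranking transfers. Include the canonical circuit on the same backbone to find out. Then plot transcript against measured activator, and test basal transcription in cells with no activator gene at all.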